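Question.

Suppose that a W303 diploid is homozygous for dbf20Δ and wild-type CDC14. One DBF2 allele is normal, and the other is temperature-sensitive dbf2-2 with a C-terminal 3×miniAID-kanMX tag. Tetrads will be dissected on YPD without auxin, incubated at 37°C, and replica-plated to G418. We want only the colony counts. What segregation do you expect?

Model answer. A fusion has been combined with a crippling mutation, and such additions can further reduce function. Indeed, one or three miniAID repeats kill dbf2-2 dbf20Δ cells even at 25°C without induction, probably by weakening the kinase. Keeping the three-repeat strain alive takes the downstream bypass CDC14-TAB6-1.

To change a colony count, though, the tag must kill spores that would otherwise grow. At 37°C, dbf2-2 dbf20Δ spores cannot form colonies even untagged. The tag may well harm them, but the score is the same.

The ordinary Mendelian prediction therefore stands, and the dissection needs no modification. Expect two colonies per tetrad, both carrying normal DBF2 and both sensitive to G418.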